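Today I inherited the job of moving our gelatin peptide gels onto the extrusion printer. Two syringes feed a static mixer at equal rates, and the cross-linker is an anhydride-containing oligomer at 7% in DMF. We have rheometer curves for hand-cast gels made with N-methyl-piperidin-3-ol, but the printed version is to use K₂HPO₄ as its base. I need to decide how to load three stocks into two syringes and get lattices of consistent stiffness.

What matters most is where the phosphate first meets the peptide. Concentrated K₂HPO₄ produces a white precipitate on contact, probably by salting out. If that happens inside the mixer, the oligomer will cross-link an uneven suspension, and I should expect weak, patchy strands. Feeding phosphate in downstream ought to carry the same risk, although that is inference. The precipitate must form and dissolve before I load anything.

I will add 200 µL of 0.52 M K₂HPO₄ to 800 µL of 37.5% (w/v) peptide, mix thoroughly for at least 30 s, and keep going until it is completely clear. That gives 30% peptide and 104 mM phosphate, which allows more working time than the 174 mM used for casting. This solution goes in one syringe, and an equal volume of oligomer goes in the other.

Cloudiness is no reason to lower the dose further, since the base keeps the amines reactive. Phosphate gels set more slowly, so I will take print timings from a fresh time sweep and check a test strand for uniformity.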